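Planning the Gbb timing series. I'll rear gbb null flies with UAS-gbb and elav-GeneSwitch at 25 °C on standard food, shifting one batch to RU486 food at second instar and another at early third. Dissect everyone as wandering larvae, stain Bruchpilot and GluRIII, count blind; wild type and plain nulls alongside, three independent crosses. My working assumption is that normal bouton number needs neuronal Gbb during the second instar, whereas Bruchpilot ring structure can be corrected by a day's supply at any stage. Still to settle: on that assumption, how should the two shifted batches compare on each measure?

I'll start with the clock. At 25 °C, the second instar lasts roughly 24 hours, and the third gives roughly 48 more before wandering, probably longer in gbb mutants. Feeding RU486 should produce protein within roughly five hours, with expression building over about a day. Could that lag consume either window? Larvae shifted at the start of the second instar should get Gbb for much of that stage, whereas those shifted near its end would miss it. Larvae shifted at early third should still get roughly 30 to 40 hours of supply, enough for the assumed one-day ring repair. They feed until shortly before dissection, so the drug should not run out.

I also wonder about expression without drug. GeneSwitch and UAS insertions can leak, and a secreted ligand may work well below its fully induced level. To erase the comparison, though, leak would have to supply nearly all the Gbb needed for normal bouton growth during the second instar. I would expect basal expression to be a small fraction of induced expression, perhaps a few percent as a rough guess. That could lift both batches somewhat above plain nulls, but nothing given suggests it would saturate the response. Since plain nulls cannot measure this, I would keep some siblings of the full genotype on vehicle food as the baseline for crediting rescue to induction.

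On your assumption, I expect the second-instar batch to have more boutons, at or approaching wild type, while the early-third batch stays low, near the uninduced baseline. Bruchpilot rings should be restored to a similar degree in both, because both receive at least a day's supply. I would make the first shift right at the first-to-second instar moult, staging by mouth hooks and spiracles because the mutants may develop slowly.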